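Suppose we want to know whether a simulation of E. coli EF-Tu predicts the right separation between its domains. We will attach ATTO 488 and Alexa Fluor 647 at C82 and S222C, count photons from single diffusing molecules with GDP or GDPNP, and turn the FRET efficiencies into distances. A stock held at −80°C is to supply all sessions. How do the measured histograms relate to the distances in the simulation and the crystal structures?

Each molecule has an efficiency E = 1/[1 + (r/R₀)⁶], where r is the dye separation and R₀ is the Förster radius. Thus r = R₀(1/E − 1)^(1/6), and efficiencies above 0.9 imply apparent separations below about 0.7R₀.

A histogram sums over all detected molecules, so we can write H = (1 − a)N + aX. Here N is the normal distribution of efficiencies for the protein, X is any added population, and a is its share. Direct conversion assumes that a is zero. Yet freezing and thawing this construct appears, on anecdotal grounds, to sometimes add an X at about 0.9 to 1, even after flash-freezing in 25% (w/v) glycerol. That would read as a compact structure. Because a is unpredictable, no fixed subtraction corrects it.

We therefore need N itself, measured on freshly labeled, never-frozen protein. X is most visible where N has little high FRET, which means using GDP, since the nonphosphorylated protein is then mainly open.

Incubate 0.5 to 1 μM protein with 10 mM GDP for two hours at 37°C, and dilute to 50 to 100 pM in 1 mM GDP. Independently of freezing, measuring too soon may inflate the closed-to-open ratio, so check that longer incubation leaves it steady. Expect a reproducible open majority with no distinct population above about 0.9.

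To justify a stored stock, compare that high-FRET fraction in several thawed aliquots and in age-matched unfrozen portions, with and without glycerol. An increase confined to thawed samples rules out freezing. An increase in unfrozen ones too requires shorter storage, or a new buffer if it occurs only with glycerol. Repeated agreement permits frozen backups.

Does fresh labeling guarantee that a is zero? It does not, since the origin of X is unknown, although it helps whether freezing, age or glycerol is responsible. Calculate distances from fresh protein with a clean GDP histogram, and include a thawed aliquot only when its own GDP histogram agrees.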